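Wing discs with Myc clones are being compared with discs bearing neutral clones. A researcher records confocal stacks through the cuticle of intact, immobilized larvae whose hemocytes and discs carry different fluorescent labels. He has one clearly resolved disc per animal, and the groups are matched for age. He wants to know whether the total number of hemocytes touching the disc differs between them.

**1. Is counting every touching hemocyte and comparing groups appropriate?**

Yes. He should apply one contact criterion, blind to genotype, treating each larva as a replicate.

**2. When would preparation complicate this?**

On dissected discs, washing selects the cells counted. Skipping it leaves variable background, three or four gentle washes can reveal recruitment through unequal retention, and rough washing erases it. Laboratories report mixed results, so check with a wash series there.

**3. Does that apply here?**

No. His larvae are intact and he wants total contacts, so he proceeds as planned.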